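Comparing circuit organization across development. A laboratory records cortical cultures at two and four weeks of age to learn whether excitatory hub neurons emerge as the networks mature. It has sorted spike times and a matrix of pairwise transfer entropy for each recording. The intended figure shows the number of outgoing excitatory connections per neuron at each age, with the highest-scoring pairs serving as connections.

Remove negatively correlated pairs before counting anyone's connections. Transfer entropy also rewards predicted silence, so mostly unconnected, anticorrelated pairs can rank highly and create false hubs. Tabulate source firing against next-bin target firing, and retain pairs with n11·n00 > n10·n01, where n counts each binary combination. If negatives crowd the tail, this can recover severalfold more connections at equal precision.

With precise timing and varied delays, true synapses may appear negative, so first scan lags in roughly 1 ms bins and sign each pair at its cross-correlation peak. Validate this untested combination by simulation.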